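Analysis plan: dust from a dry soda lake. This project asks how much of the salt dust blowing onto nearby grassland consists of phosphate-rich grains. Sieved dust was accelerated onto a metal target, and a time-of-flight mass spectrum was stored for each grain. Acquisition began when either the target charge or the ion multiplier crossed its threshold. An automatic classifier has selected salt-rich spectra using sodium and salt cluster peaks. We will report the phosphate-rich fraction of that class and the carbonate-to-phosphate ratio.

The multiplier threshold matters because an ion that starts a recording is omitted from it, along with everything lighter. In salty grains, that ion is usually Na⁺ (23 u). In Cassini's Cosmic Dust Analyzer, chloride and carbonate grains stay identifiable through their clusters, whereas phosphate grains appear to slip out of the salt-rich class. Our classifier may do the same. Requiring good signal at the phosphate peaks (125, 165 and 187 u) would not help, since the loss is at low mass.

1. We will assign each spectrum a trigger mode from its metadata or the presence of the early lines, and tabulate subtype by mode.

2. Because the mechanism has little direct support, we will crop impact-triggered spectra just after Na⁺ and rerun the classifier. We will also search rejected ion-triggered spectra for the phosphate pattern. If subtypes are recognized equally well in both modes, no restriction is needed.

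3. We will calculate f, the impact-triggered share of salt-rich spectra. If all k phosphate spectra are impact-triggered, the chance probability is f^k. If most are, we will use the binomial tail.

4. If the association is strong, both numerator and denominator will come from impact-triggered spectra only. This choice affects the result most, raising it as much as threefold when f is about a third. For k phosphate spectra among N impact-triggered salt-rich spectra, we will report p = k/N with standard error √[p(1−p)/N], or an exact binomial interval for small counts.

5. We will recount carbonates within that subset for the carbonate-to-phosphate ratio. Multiplying the raw ratio by f would only approximate this.

6. We will give the unrestricted fraction as a conservative low estimate and state whether our conclusions hold at that value. The restricted figure assumes that all subtypes trigger on impact equally often, and it will be too high if phosphate grains do so more readily.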